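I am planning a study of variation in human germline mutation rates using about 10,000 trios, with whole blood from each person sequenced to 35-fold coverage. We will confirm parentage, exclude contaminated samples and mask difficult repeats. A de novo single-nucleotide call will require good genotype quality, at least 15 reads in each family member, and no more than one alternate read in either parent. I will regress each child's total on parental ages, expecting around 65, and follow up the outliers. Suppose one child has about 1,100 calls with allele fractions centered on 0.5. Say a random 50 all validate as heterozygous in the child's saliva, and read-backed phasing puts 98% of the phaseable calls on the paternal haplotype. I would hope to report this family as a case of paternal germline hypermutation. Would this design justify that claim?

The saliva validation makes sequencing error a very poor explanation for these calls. Allele fractions near 0.5 in blood, with heterozygosity in saliva, also argue against a modest blood clone in the child. More decisively, mutations arising after fertilization should fall on both parental haplotypes, so the 98% paternal share points to your father's side of the trio. Confirmed parentage and contamination screening remove the obvious sample problems. I would accept that the child carries these variants on paternal chromosomes.

What shows that they are new? Only their absence from the father's blood, which you are trusting to represent the genome he was born with. Blood can become dominated by a single clone, particularly with age or hematological disease. If that clone has lost a chromosome segment, or replaced it with a copy of the homolog, one of his haplotypes disappears from your data there while remaining in his sperm.

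A child inheriting that haplotype would show ordinary inherited variants as de novo calls wherever both parental samples read as reference. Several megabases could supply a thousand. They would be heterozygous, validate perfectly and phase to the father, with the usual 65 or so true mutations contributing the few maternal calls. Copy-neutral loss preserves depth, and even a deletion leaves about 17 reads, so your filters would often pass them. Genome-wide parentage would hold too. The clone must account for nearly all his sampled cells, which is rare, but so is a seventeenfold mutation excess, and you are selecting the extremes of 10,000 families.

Fortunately, the explanations predict very different things. True hypermutation should scatter mostly novel variants across the genome, whereas lost heterozygosity should concentrate known polymorphisms in a region where the father appears homozygous. I cannot say which you would find, so the design does not yet justify the claim. Examine the calls' positions and population frequencies first, and report hypermutation only if they are dispersed, largely novel and absent from a paternal tissue such as cultured fibroblasts.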